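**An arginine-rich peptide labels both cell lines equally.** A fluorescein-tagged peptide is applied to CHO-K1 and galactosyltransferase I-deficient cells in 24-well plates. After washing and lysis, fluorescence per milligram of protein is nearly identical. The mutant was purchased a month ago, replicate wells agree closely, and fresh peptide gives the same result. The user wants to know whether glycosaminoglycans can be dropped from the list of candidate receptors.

**Possible cause.** The mutant culture may now consist largely of cells bearing heparan sulfate (HS). A few weeks can suffice, even after a recent purchase. How often this happens is unknown, so test your own flask. Lysis conceals the mixture, and extra wells only resample it.

**Diagnosis.** Do this before changing anything else. At the passage used for binding, trypsinise both lines and allow an hour's recovery in medium. Run flow cytometry with anti-HS antibody 10E4, a viability dye and a secondary-only tube. Look for positive cells in the mutant histogram. If half the culture binds like the parent, half the true difference in mean signal disappears.

**Remedy.** Dilute a mixed culture to 0.5–1 cell per well, verify single colonies microscopically, and screen around twenty. Freeze a negative clone and a positive sibling early. Compare their peptide binding on ice by flow cytometry, restaining alongside each experiment.

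**If staining is as expected.** With a wholly negative mutant, a positive parent and assay background excluded, equal signals support HS independence in this assay.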